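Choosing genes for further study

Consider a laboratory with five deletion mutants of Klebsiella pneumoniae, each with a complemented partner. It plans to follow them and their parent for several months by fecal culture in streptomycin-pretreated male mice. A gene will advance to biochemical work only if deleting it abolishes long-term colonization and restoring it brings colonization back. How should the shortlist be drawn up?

Both criteria require gut cultures. In this model, derivatives of one strain can persist internally after two to three months of negative feces. A fecal-negative complemented mutant can even resemble the wild type, at roughly 10 to 100 times the nominal fecal detection limit. Feces alone can thus promote or reject the wrong gene. Retain all mice to one endpoint, then dilute and plate proximal intestine, ileum, cecum and colon contents separately on the fecal selective medium. Tabulate shedding duration separately, and shortlist genes using each segment's loads, detection limits and fraction of positive mice.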